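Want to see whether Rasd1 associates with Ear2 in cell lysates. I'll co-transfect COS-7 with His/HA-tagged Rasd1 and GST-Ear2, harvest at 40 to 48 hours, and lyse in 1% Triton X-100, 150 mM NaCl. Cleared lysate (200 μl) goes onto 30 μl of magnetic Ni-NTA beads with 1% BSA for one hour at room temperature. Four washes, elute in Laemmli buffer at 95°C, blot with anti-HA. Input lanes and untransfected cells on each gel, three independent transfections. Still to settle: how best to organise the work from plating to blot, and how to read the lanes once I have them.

The two proteins need to be followed separately. Rasd1 carries both His and HA, so it leaves the cleared lysate, binds nickel through its His tag, survives the washes and is released in Laemmli buffer. Anti-HA then detects it whether or not it ever met Ear2. Any associated GST-Ear2 travels into the same lane but has no HA epitope and remains invisible. The planned blot therefore reports only bait capture, and would look essentially the same with or without an interaction.

Once Ear2 is made visible, its other routes into the eluate matter. It could adhere directly to the beads, or Rasd1 could bind its GST portion. Rasd1 binding to the beads is intended, and binding to GST is not especially likely, but background from overexpressed GST-Ear2 could readily give a band. Untransfected cells test neither route. Some Ear2, being nuclear, may also stay in the clearing pellet, so its presence in the soluble input must be confirmed.

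The essential change is to probe with anti-GST or anti-Ear2, keeping anti-HA as the capture control. Plate on day 0, and on day 1 transfect His/HA-Rasd1 plus GST-Ear2, empty His/HA vector plus GST-Ear2, and His/HA-Rasd1 plus GST alone, retaining untransfected cells. On day 3, lyse cold with EDTA-free protease inhibitors, save input, and bind and wash with roughly 10 to 20 mM imidazole. Split the inputs and eluates between duplicate blots. Expect Rasd1 near 33 to 35 kDa, GST-Ear2 near 70 kDa and GST near 26 kDa. Association is supported if GST-Ear2 is clearly enriched with Rasd1 over the empty-vector eluate, with comparable inputs, while GST alone is not recovered. That would show association in lysate, not necessarily direct binding. An HA band alone says nothing about Ear2.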